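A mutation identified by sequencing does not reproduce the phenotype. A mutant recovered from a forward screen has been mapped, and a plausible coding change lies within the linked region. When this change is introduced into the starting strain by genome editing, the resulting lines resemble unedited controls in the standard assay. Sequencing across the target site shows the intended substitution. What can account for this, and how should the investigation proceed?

Most likely the change is a linked passenger, and the causal mutation lies nearby. The possibilities, in rough order, are these.

1. Another variant is responsible. Recheck the interval for splice and regulatory changes, poorly covered exons, deletions, duplications and transposon insertions, which routine filters miss.
2. The change needs a second mutation from the isolate. Backcross and look for fewer affected progeny than one locus predicts, then sequence them as a pool to find both regions.
3. The edited lines differ from what was intended. Silent editing changes can alter expression, and a deletion can hide one allele from PCR. Check zygosity and copy number with a longer amplicon or read depth.
4. The assay misses the phenotype. Run the original mutant alongside, and allow another homozygous generation if maternal contribution could mask it. If the screen was for suppressors of a temperature-sensitive lethal, also compare the strains in 0.5°C steps down to where the starting strain begins to survive. Without help from other variants in the isolate, a real suppressor may be too weak to give survivors at the screening temperature.

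Start with that side-by-side assay, then revert the candidate in the original mutant, which is the most informative experiment. If the phenotype persists, the change is unnecessary, so select recombinants to narrow the interval and test the remaining variants. If it disappears, the change is required, and you should look for a partner mutation or a fault in the edited lines.

Where reversion is impractical and the mutation is recessive, use rescue with a wild-type copy or complementation against a known null.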